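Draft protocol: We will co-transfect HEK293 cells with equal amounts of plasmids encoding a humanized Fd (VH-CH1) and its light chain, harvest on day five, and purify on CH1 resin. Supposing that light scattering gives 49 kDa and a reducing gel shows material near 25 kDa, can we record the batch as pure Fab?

Comments: Identity here rests on size, although the subunits weigh nearly the same and might combine in several ways. Equally heavy assemblies get counted together under the intended name. In small-RNA sequencing, likewise, unrelated viral fragments can inflate the count of interfering RNAs just by being the right length.

Two Fd chains would bind your resin and give both readings, so you could be overstating purity and active concentration.

In CHO cells, some humanized heavy chains escape the chaperone BiP and are secreted as disulfide-linked homodimers, even with light chain present. Fd dimers even melt like Fab. For HEK293 this is a suspicion, so record "Fab, Fd dimer or a mixture" until you have done the following.

1. Calculate the Fd–light, Fd–Fd and light–light masses, subtracting 2 Da per disulfide and allowing for modifications.
2. Look for each by non-reduced intact LC-MS.
3. If Fd dimer appears, try fivefold excess light-chain plasmid, then recheck mass and binding.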